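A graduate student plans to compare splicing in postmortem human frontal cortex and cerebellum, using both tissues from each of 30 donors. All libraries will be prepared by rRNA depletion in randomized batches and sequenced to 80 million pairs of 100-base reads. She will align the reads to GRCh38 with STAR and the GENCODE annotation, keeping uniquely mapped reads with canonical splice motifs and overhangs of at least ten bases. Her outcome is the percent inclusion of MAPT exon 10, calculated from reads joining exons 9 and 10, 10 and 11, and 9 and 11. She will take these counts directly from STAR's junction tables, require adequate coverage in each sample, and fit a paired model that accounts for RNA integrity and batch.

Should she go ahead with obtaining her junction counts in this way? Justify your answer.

A junction count records how many reads the aligner placed across a particular splice, so it reflects both the abundance of that splice and how easily its reads can be placed. We should consider whether anything here could create false counts or selectively lose real ones.

Libraries made by rRNA depletion contain plenty of unspliced RNA, and the amount may differ between cortex and cerebellum. That would distort a measure based on coverage of exon 10. Unspliced molecules cannot supply reads joining two exons, however, so her measure largely avoids the problem. Partly spliced transcripts may contribute to one inclusion junction, but this should be a modest effect.

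Exon 10 encodes one of tau's microtubule-binding repeats, which resemble their neighbors and those in MAP2 and MAP4. Could reads be misplaced or discarded as ambiguous? The nucleotide sequences differ enough that paired 100-base reads should distinguish them well. All three junctions are also annotated and canonical, so her motif filter will keep them, and the ten-base overhang applies equally to each. At 93 bases, exon 10 is comfortably long enough to anchor a read.

The reference itself could hide reads. MAPT lies in the chromosome 17 inversion region, for which the full GRCh38 release includes alternate contigs. If these are indexed, good reads can map to several copies and disappear from the unique counts. The primary assembly normally used with STAR avoids this.

Postmortem degradation could alter coverage, but these junctions lie close together in the mature transcript, and rRNA depletion avoids the strong end bias of poly(A) selection. Pairing controls for donor genotype, while her model addresses integrity and batch. MAPT is abundant in both regions, so her depth should be ample. Finally, inclusion supplies two junctions and skipping only one, so the usual calculation averages the two inclusion counts and divides by that average plus the skipping count.

Yes, she should go ahead, using the primary assembly. We can be quite confident that STAR's junction tables are a suitable source for this well-annotated splicing event.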